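At 1 µM, the inhibitor CX-5461 ordinarily lowers ribosomal RNA precursors and raises the stress protein p53 in cancer cells. Remove glutamine and both responses can disappear, as though the pathway were broken, yet 10 µM can bring them back. The reason is unknown. In general, silence at a dose imported from a responsive system does not establish an inability to respond.

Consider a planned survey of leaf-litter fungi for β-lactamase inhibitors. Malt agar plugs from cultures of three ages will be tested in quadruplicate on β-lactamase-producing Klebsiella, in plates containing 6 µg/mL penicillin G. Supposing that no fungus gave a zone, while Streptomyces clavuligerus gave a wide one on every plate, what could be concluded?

The penicillin concentration is the imported dose. The control, rich in clavulanic acid, stands where the well-fed cells do, and the fungi may resemble the deprived ones in needing a stronger test, though no common mechanism is implied. Blank plates would argue against abundant, diffusible inhibitor under these growth conditions. Concluding that the fungi make none could write off every modest producer.

In Streptomyces plug assays, 6 µg/mL can overlook activity that emerges at 60 µg/mL, probably because incomplete inhibition stops growth only when there is more penicillin to destroy. Neither wide control zones nor agreeing replicates test for this. Whether fungal producers are missed in the same way has to be checked.

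Before scoring any fungus, place its plugs on matched plates at 0, 6 and 60 µg/mL. The lawn must remain confluent, and sterile malt agar must give no zone. Clearing without penicillin indicates an antibiotic. Clearing only at 60 suggests a weak or scarce inhibitor, whose extract should slow the enzyme's hydrolysis of nitrocefin. If all three plates are blank, write "not detected", giving the medium, culture ages and doses.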